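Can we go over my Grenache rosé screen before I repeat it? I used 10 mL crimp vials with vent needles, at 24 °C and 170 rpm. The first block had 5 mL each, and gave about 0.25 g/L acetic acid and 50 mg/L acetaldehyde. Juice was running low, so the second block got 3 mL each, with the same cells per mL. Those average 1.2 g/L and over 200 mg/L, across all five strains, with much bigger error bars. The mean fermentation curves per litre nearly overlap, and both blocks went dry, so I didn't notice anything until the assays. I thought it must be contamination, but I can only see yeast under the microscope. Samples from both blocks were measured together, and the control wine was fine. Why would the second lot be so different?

The 3 mL ferments most likely got too much oxygen. Less liquid in a shaken, vented vial means more surface per mL and less CO2 to flush a larger headspace. That can raise both acetaldehyde and acetic acid without much changing the curves, especially once CO2 production stops. Small differences in venting then matter more, explaining the scatter.

Repeat both blocks at 5 mL without shaking, which can add scatter even at that fill. Expect slower ferments and perhaps slightly more acetic acid than in your first block. Use fewer vials if juice is short. Keep needles identical, check the crimps, and sample and chill each vial as it finishes.

These effects vary between setups, so first run one strain shaken at both volumes and static at 5 mL, in triplicate from the same juice. Compare means and scatter at dryness and two days later. Include water-filled vials to measure evaporation. If all three read high, suspect the stored juice and plate for acetic acid bacteria, which microscopy can miss.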